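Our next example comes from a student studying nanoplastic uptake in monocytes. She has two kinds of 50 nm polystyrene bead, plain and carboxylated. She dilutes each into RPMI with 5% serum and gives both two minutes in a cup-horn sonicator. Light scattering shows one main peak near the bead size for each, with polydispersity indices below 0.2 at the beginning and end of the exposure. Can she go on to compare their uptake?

Recall when a shared sonication step causes trouble. Aminated polystyrene in medium with serum can be aggregated by the very treatment meant to disperse it, and there you would examine a portion that had only been vortexed. But look at her beads. They are plain and carboxylated, and her measurements show that both are well dispersed throughout. So yes, she can keep her preparation. She should dose at equal concentrations, include untreated cells for background, and compare uptake across independent cultures in the ordinary way.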